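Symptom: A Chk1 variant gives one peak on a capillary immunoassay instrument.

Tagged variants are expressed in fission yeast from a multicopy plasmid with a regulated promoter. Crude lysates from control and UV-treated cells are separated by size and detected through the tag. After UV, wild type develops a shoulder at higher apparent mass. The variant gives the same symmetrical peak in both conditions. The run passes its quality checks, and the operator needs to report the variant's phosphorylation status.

Interpretation: Report the variant as unresolved for now. A shoulder is a mobility shift, with the same weakness as an upper band on a gel. Multicopy expression leaves only a small fraction of Chk1 shifted, and a mutation can shrink that fraction until the main peak hides it. The wild-type shoulder does not show that a smaller one would be seen.

Action: Enrich the protein and detect the phosphate directly.

1. Grow the variant, wild type, S345A and empty vector. Keep half of each untreated. Irradiate the rest on filters at 100 J/m², and return them to medium until wild-type phosphorylation is strong.
2. Bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, plus orthovanadate and protease inhibitors. Clear at low speed.
3. Rotate 10 mg of protein in 500 µL with mouse anti-tag antibody, titrated to deplete Chk1, for one hour at 4°C. Continue for another hour with 50 µL of protein A beads.
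4. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Load 55 µL on each of two 8% gels. Blot one for fission yeast Chk1 phospho-S345 and the other with rabbit anti-tag.

Reporting: A repeatable, UV-induced phospho-band of any strength is positive. Its absence means "no detectable S345 phosphorylation" only when recovery resembles wild type, wild type responds, and S345A and vector give no phospho-signal. Repeat samples with low recovery. Other sites remain untested.

If doubt remains: Support for this procedure is limited and comes from conventional gels. Dilute treated wild-type lysate into untreated lysate to see where your instrument loses the shoulder. Also check UV survival, since a functional variant that scores negative suggests insufficient sensitivity.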